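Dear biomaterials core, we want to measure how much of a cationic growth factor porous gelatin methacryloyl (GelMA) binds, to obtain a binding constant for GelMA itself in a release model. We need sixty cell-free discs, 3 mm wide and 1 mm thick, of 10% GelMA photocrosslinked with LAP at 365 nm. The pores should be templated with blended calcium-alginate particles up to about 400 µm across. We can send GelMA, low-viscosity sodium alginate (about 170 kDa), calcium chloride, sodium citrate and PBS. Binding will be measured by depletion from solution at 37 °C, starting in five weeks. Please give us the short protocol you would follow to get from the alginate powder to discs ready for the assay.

Your discs will be used to measure binding of a cationic protein, and the porogen is a strong polyanion. Any alginate left behind would therefore deplete the growth factor and be credited to GelMA.

The usual route is to dissolve the particles in citrate and wash. That opens the pores, but citrate only removes calcium and leaves the chains intact. At 170 kDa, they are likely to escape poorly through 10% GelMA, especially from closed pores. Results on such trapping differ between labs, but I would still cut the chains with alginate lyase, which you would need to order.

The other concerns are smaller. Light at 365 nm should cure a millimetre adequately, the particles fit within that thickness, and citrate and spent initiator wash out readily. Lyase should enter slowly, but it has only half a millimetre to travel, and you have five weeks.

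Dissolve alginate at 2% in water, drip it into 100 mM calcium chloride, and leave it overnight. Blend, sieve below 400 µm, rinse in saline and drain. Mix the particles at about 30% by volume with warm 10% GelMA containing 0.25% LAP in saline, avoiding phosphate at this stage. Cast between plates with 1 mm spacers, photocure, and punch sixty 3 mm discs plus spares.

Rock the discs in 50 mM citrate for a day with several changes. Transfer them to sterile PBS containing protease-free lyase at roughly 10 units per mL for three days at 37 °C, renewing it daily. Wash for two days in PBS with 1 M sodium chloride to release fragments and enzyme, then equilibrate in assay buffer for three days.

I would follow this citrate and lyase protocol, and I am fairly confident in it, although the times are estimates. Before releasing the batch, digest a few spares and assay uronic acids against alginate-free GelMA, with a spiked standard. Accept the discs when any residue is too small to explain appreciable binding.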